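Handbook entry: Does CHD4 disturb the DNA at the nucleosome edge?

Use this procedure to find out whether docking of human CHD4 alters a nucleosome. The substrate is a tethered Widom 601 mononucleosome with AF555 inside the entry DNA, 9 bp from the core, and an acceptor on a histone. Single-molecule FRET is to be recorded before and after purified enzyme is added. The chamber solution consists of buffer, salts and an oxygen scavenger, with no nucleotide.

These traces arise from energy transfer between the DNA dye and the histone dye, and CHD4 can change that transfer simply by binding. This causes trouble when a rise is offered as proof of ATP-driven sliding, since binding supplies about half the rise on this substrate and the dye reduces sliding. Labs differ in their results, so anyone claiming sliding should check their construct against unlabelled nucleosomes on a gel and run enzyme-only and AMP-PNP controls.

Here the chamber contains no nucleotide, and binding is the very effect being sought. The ordinary before-and-after comparison is correct.

1. Record nucleosomes alone, because the unbound state is your baseline.
2. Add CHD4 in the same buffer, so that the enzyme is the only variable.
3. Record with unchanged illumination and exposure, so that the traces are comparable.
4. Measure any rises and returns to baseline, because their size and frequency describe how your nucleosome responds.
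5. Report the difference from the nucleosome-only traces as the effect of CHD4 binding on the labelled nucleosome.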